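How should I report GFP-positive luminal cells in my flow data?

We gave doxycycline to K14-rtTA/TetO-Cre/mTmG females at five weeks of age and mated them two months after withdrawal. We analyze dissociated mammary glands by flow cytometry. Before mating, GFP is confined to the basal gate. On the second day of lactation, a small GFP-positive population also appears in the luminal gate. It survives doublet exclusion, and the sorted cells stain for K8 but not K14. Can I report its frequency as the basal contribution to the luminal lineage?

Best answer: Not yet, because those cells probably switched on GFP themselves. K14-rtTA/TetO-Cre can leak in luminal cells during pregnancy, recombining the reporter without doxycycline. Your virgin samples and long washout cannot exclude something that happens after mating. Neither can the K14 stain, since a brief burst of Cre leaves a permanent mark.

The measurement you most need comes from mice that have never had doxycycline.

1. Mate never-induced females carrying all three transgenes, and collect them on day two of lactation at the same parity. Any other driver you use needs its own controls.
2. Digest and gate both groups identically. For each mouse, divide GFP-positive luminal events by all luminal events. Subtract the never-induced mean from the induced mean, and calculate a confidence interval with mice as replicates. Only an excess is attributable to induction, and even that could come from rare luminal cells labeled during the pulse.
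3. Fix one gland per mouse, because dissociation destroys clone structure. Compare luminal clones per amount of epithelium, record their sizes, and look for labeled basal neighbors. Their absence favors a luminal origin, while their presence says little if most basal cells are green.
4. If an excess remains, label nearly all luminal cells in another cohort, for example with K8-rtTA, and follow the labeled fraction through pregnancy. Score ducts and alveoli separately. Basal input should dilute the label, whereas in normal glands you should expect it to hold steady. If it drops, also exclude expansion of luminal cells that escaped labeling.

The evidence for this leak is limited and its mechanism is unknown, so you need your own colony's rate. Real conversion does occur, for instance after transplantation or luminal ablation. For now, write that your population probably reflects doxycycline-independent recombination during pregnancy and does not establish basal origin.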